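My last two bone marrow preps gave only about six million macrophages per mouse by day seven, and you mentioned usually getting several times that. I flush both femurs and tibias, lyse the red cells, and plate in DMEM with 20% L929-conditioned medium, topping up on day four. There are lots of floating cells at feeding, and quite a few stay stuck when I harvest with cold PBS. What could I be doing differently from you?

My first suspect is the plastic, since you're leaving cells behind. Macrophages grip tissue culture plastic tightly, so use untreated bacterial Petri dishes. Harvest with cold, calcium-free and magnesium-free PBS containing 2 to 5 mM EDTA for ten minutes, then pipette firmly and gently scrape off the rest.

Next is weak L929 medium, especially if both preps used the same batch. Some floaters on day four are normal, and many are still progenitors, so keep them when feeding. If the adherent layer is still sparse on day six, suspect too little M-CSF. Try another batch or 25 ng/mL recombinant M-CSF, and add half a volume of fresh medium on days three and five.

You could also be starting with too few cells. Both femurs and tibias should give roughly 30 to 60 million nucleated cells. Flush until the bones are white and skip the lysis, which is unnecessary and can cost progenitors. Plate about five million per 10 cm dish in 10 mL with 10% serum, since crowding exhausts the medium.

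Next time, count the marrow, split it between your L929 medium and recombinant M-CSF, and look at the dishes before and after harvest. That separates all three causes in one prep, and 20 to 40 million macrophages is a reasonable target. If both arms grow poorly, change the serum lot and test for mycoplasma.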